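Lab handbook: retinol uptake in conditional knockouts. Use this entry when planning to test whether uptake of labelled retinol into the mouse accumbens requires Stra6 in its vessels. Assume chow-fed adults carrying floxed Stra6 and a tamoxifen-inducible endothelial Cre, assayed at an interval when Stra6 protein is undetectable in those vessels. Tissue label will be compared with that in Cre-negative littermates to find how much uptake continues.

The usual approach is to delete on chow and treat whatever persists as independent of the deleted gene. Its weakness appears when the readout was already present before deletion. After endothelial RARγ is deleted on chow, accumbens vessels keep much of their Stra6 staining for weeks, although early Stra6 induction largely needs RARγ. That question requires depleting vitamin A, deleting, and then refeeding.

Here Stra6 itself is deleted, its protein is gone by the time of assay, and the label is given afterwards. None of the measured uptake can predate the loss, so the usual design is right.

1. Keep both genotypes on the same standard chow. Depletion would add deprivation during development and alter retinoid status without resolving any ambiguity.
2. Give knockouts and Cre-negative littermates the same tamoxifen course, so that drug effects are shared.
3. Wait the full interval set for the line, because the interpretation rests on the protein being absent when the tracer arrives.
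4. Give labelled retinol at a matched dose, in the same carrier and by the same route. Collect at a fixed time, so that exposure is comparable.
5. Sample plasma, then perfuse before dissection. Plasma shows how much tracer was available, and perfusion keeps label in the blood from being counted as uptake.
6. Reserve one hemisphere for routine Stra6 and CD31 staining beside control sections. This documents protein loss for each animal.
7. Measure label per unit mass in the other accumbens, blind to genotype, and relate it to plasma label. Treat each mouse as one replicate, since samples from one brain are not independent.
8. Divide mean knockout uptake by mean control uptake, and give a confidence interval. This estimates the fraction that continues under these conditions.

Run the cohort on chow, and report that fraction as uptake occurring without detectable endothelial Stra6.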